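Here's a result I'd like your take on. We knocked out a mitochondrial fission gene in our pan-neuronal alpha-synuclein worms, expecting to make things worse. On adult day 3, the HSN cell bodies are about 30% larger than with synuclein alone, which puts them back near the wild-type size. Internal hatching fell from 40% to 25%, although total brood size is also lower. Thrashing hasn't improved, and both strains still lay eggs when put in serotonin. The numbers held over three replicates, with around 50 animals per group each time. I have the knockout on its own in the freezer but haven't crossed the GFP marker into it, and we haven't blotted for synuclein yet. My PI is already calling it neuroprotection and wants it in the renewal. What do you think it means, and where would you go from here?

It's promising, but I wouldn't call it neuroprotection yet. My first suspicion is that fewer eggs means less internal hatching, while fission loss could enlarge somas through clumped mitochondria or swelling without improving function. Reduced synuclein expression is next, then true HSN-specific rescue. Serotonin acts directly on the muscles, so that result doesn't establish HSN function.

Thaw the knockout and start the GFP cross now, and blot for synuclein meanwhile. Then compare wild type, both singles and the double for soma size, brood size and stage of freshly laid eggs. Test fluoxetine too (about 0.5 mg/ml), whose effect largely requires HSNs. A restored response and younger eggs, with unchanged synuclein, would support protection.

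Image FUdR-sterilized siblings, since internal larvae may distort HSNs. Score blind for extra axon turns or hooks between soma and vulva, and separately for beading or loss (confirm missing cells by DIC). These may not track function with synuclein, so check both against laying.

For the renewal, write "fission loss increases HSN soma size and reduces internal hatching, alongside reduced fertility".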